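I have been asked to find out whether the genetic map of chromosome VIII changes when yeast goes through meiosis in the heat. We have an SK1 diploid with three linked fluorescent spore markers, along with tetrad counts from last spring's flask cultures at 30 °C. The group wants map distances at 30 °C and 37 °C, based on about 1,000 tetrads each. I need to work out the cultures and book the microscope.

Map distances come from cells that finish meiosis and package four spores, so everything depends on getting tetrads at 37 °C. Shaken in liquid acetate at that temperature, SK1 barely sporulates, whereas on acetate agar most cells form asci. I will therefore use plates. A cooler incubator or a brief heat pulse would change the question.

I will grow three independent colonies overnight at 30 °C in 5 mL YPD each, pellet gently for two minutes and resuspend in 450 µL sterile water. Each plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar) gets 150 µL and ten days at its assigned temperature. The 30 °C control must be repeated on plates, because the old flask counts would confound method with heat.

Before booking imaging time, I will count 200 cells twice, tallying four-spored asci separately. If they make up a quarter of all cells, I must screen 4,000 cells for 1,000 tetrads. I will score within three days and check 2:2 segregation, since lost fluorescence can resemble a crossover.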